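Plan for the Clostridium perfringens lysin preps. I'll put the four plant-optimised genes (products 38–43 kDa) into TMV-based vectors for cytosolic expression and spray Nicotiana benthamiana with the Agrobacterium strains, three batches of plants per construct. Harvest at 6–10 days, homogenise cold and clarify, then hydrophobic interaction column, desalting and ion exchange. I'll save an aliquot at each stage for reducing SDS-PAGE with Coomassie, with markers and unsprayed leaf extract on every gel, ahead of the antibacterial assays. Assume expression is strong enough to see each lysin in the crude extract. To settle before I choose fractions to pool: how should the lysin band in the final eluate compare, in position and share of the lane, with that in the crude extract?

On reducing SDS-PAGE, position depends mainly on polypeptide length. Hydrophobic interaction, desalting and ion exchange separate proteins without altering the chain, and cytosolic expression avoids the secretory pathway's N-glycosylation. Could leaf proteases clip a lysin between its domains during the prep? That would give distinctly smaller bands, but cold, prompt handling limits it, and chromatography progressively removes proteases, so there is no particular reason to expect it. Salt may distort the hydrophobic interaction lanes, but most is gone before the final eluate.

Share of the lane depends on what else remains. In crude extract, the lysin will be one band among many, absent from unsprayed leaf and running below the Rubisco large subunit at about 55 kDa. The columns should remove most host protein, raising the lysin's share even though some lysin is lost.

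The final eluate should therefore show the band at the same position, about 38–43 kDa according to construct, making up a much larger share of the lane, probably most of it. I'll pool the fractions where that band is strongest and cleanest.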